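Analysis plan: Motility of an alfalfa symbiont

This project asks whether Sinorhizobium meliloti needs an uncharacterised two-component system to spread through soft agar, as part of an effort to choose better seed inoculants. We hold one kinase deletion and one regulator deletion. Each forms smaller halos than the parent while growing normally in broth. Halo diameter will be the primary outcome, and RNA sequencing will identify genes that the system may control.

We will first build an unmarked, in-frame deletion of both genes and base our conclusion on that strain. Either existing mutant could spread poorly because its remaining protein signals inappropriately. Complementation would correct that too, so it cannot establish a requirement.

Each mutant will receive its missing gene or genes at near-native expression. These strains will be assayed together with the parent and all three mutants carrying empty vector. We will compare the double directly with the parent and each single, having fixed the smallest meaningful reduction in diameter beforehand.

A defect in the double that both genes rescue will establish a requirement. A confidence interval excluding a meaningful reduction will establish dispensability in this assay, although redundancy will remain possible. An interval covering both zero and a meaningful reduction will be inconclusive.

Should only the singles be impaired, we will return each gene alone to the double to see whether the defect reappears, and measure partner and neighbouring transcripts for artefacts. The candidate regulon will comprise genes that differ between the double and the parent.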